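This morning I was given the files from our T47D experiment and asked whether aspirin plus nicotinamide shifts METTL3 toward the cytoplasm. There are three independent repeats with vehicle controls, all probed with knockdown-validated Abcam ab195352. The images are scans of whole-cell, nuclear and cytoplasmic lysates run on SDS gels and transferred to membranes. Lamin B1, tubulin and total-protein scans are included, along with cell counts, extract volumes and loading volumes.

That catalog number makes me pause, because ab195352 largely overlooks cytoplasmic METTL3 when used to stain fixed cells. For microscopy, I would switch to Proteintech 15073-1-AP. But these are denaturing westerns, on which the Abcam antibody detects both pools. I can proceed with ordinary densitometry and have no reason to replace it.

1. I will inspect the raw scans for saturation and uneven transfer, choosing exposures within the linear range. Fractions that I compare must share a membrane and exposure.
2. I will check the separation. Lamin B1 should be in the nuclear lanes and tubulin mainly in the cytoplasmic lanes. Nuclear contamination that rises with treatment could imitate a shift, so I will examine both conditions.
3. I will measure the METTL3 band near 70 kDa with consistent boxes and subtract local background. The total-protein scans will let me check loading among lanes of the same fraction type.
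4. I will account for how much of each extract was loaded. Multiplying the band signal by total extract volume divided by loaded extract volume gives a whole-fraction amount, which I will call N or C. Equal micrograms from different fractions need not represent equal numbers of cells.
5. I will calculate the cytoplasmic share as C / (N + C) for every sample. I will also plot N and C separately, adjusted for cell count, because nuclear loss alone can raise that share.
6. I will use the whole-cell lanes to see whether overall METTL3 changes, then compare treatment with vehicle within each repeat and show all three paired differences.

If C rises and N falls while the total holds steady and the fractions are clean, I will report redistribution toward the cytoplasm. If they stay level, I will report that we detected no shift. The files already contain what I need.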